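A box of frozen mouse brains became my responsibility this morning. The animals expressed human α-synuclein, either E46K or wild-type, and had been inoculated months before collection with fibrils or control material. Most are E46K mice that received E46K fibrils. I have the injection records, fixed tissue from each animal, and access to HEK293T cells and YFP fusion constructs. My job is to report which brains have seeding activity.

The choice that matters most is the reporter. Simply matching the seed's sequence could make every brain look empty. These cells double about daily, and aggregates that build up over months in neurons may grow too slowly to survive that dilution.

First, I will sort the samples by inoculum and host. For E46K fibrils in E46K mice, I want full-length E46K,A53T α-synuclein–YFP, with E46K to fit the fold and A53T to speed aggregation. The same goes for E46K fibrils in mice expressing wild-type human protein.

Second, I will handle other seeds separately. Wild-type fibrils passaged in E46K mice call for wild-type or A53T reporters. So would multiple system atrophy material, which E46K blocks. For anything uncharacterized, I will pilot several lines, including the matching variant with and without A53T.

Third, I will validate on brain independently shown to contain aggregates. Recombinant fibrils are not enough, since the range of reporters they seed can narrow after passage through a mouse.

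Fourth, I will image at about four days and divide total aggregate fluorescence by cell count. Baselines vary severalfold, so each line gets compared with its own wells of control-inoculated brain. I will keep whichever best separates known positives from controls.

Fifth, I will check negatives against phosphorylated α-synuclein staining and blots for insoluble total α-synuclein. Aggregates without cell signal would point to an unsuitable reporter. I must also remember that seeding can occur without symptoms or phosphorylated inclusions.

Sixth, I will check positives for leftover inoculum. Its maximum concentration is the injected mass times the fraction of brain loaded per well, divided by well volume. That must fall well below the detection limit from a fibril titration.

The evidence is narrow and the speed explanation unproven, so I will not assume A53T helps with other mutations or patient-derived E46K seeds without piloting it.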